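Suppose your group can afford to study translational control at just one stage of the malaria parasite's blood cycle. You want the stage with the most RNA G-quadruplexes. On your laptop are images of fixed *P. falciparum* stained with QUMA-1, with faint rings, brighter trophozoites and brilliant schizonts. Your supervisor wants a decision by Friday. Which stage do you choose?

Most of us would rank by brightness and pick schizonts. But schizonts also hold the most DNA, and although this dye favours RNA in human cells, much of its parasite signal appears nuclear and DNase-sensitive. You might be ranking genome copies. The evidence is slim, so check before choosing. For each stage, give separate slides buffer, DNase at about 0.12 U/µl, or RNases A and T1 for an hour at 37°C, then stain. Count only RNase-sensitive, DNase-resistant fluorescence as candidate RNA quadruplexes. Until then, those pictures cannot choose your stage.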